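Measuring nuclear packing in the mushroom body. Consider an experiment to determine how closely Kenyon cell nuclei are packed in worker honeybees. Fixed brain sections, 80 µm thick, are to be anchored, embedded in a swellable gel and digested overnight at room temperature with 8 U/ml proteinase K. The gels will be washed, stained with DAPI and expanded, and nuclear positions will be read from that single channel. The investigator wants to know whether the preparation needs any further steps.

The labelling schedule for an expanded specimen depends on what produces its signal. When honeybee sections are stained with antibodies before gelation, they are generally dimmer after expansion than conventional preparations. In that case it is sensible to keep the first staining and plan another round of primary and secondary between digestion and expansion. The benefit is known only anecdotally, so it is checked on one brain and the round is dropped if specific signal fails to rise.

In the present experiment, the nuclei are seen with DAPI, a small dye that binds DNA directly. Proteinase K does not digest DNA, and the dye is applied after digestion in any case. No part of the measurement depends on an epitope or a bound antibody. Several days of antibody incubation, and the controls that accompany them, would therefore serve no purpose.

The ordinary procedure is correct. The investigator should stain with DAPI, expand and image as planned, then divide the measured distances by each gel's own linear expansion factor.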